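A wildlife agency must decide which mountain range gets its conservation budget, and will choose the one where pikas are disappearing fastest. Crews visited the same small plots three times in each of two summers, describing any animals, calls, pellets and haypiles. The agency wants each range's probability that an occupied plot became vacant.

A hasty ranking counts false records followed by silence as extinctions.

Each summer, a plot is occupied (z = 1) or empty (z = 0). Residents yield sign s with probability p_s, while leftovers or neighbours yield it on empty plots with probability f_s. Therefore y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

Separating these rates calls for confirmed plots, so grade each observation. Mucus-bound pellets and confident sightings get f = 0, forcing z = 1. Loose pellets, lone haypiles and calls, which carry across boundaries, keep their own estimated f. Fit both summers, then compare P(z₂ = 0 | z₁ = 1) among ranges.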